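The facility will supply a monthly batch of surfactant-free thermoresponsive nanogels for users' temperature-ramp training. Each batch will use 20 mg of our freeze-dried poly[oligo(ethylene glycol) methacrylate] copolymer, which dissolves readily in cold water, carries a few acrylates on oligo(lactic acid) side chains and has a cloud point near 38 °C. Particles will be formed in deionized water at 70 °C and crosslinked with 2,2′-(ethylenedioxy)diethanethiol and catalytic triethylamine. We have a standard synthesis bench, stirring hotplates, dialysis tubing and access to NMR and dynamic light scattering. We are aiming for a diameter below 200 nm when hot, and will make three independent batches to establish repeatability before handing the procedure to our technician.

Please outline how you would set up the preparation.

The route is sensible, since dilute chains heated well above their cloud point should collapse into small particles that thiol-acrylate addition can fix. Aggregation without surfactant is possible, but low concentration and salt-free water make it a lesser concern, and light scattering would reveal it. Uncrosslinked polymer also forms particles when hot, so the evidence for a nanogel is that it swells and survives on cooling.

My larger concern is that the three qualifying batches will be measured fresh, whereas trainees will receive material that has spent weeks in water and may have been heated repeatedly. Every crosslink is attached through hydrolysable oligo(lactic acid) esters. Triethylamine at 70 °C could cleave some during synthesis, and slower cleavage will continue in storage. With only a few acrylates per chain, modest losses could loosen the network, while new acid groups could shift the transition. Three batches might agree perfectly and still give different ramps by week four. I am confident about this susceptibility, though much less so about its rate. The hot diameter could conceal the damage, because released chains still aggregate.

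Links must form before they can age, so will the crosslinker reach acrylates inside a collapsed particle? That cannot be settled on paper and had to be found by making the particles. On limited evidence, this polymer heated in water with its reagents tends to redissolve when cooled, while dripping everything in together from THF gives real nanogels. Co-precipitation may trap the reagents beside the acrylates, so I would not rely on adding them later.

Combine the 20 mg in 40 mL of THF with half a mole of dithiol per mole of acrylate, counted by NMR, and catalytic triethylamine. Without delay, add it dropwise to 120 mL of rapidly stirred deionized water at 70 °C, in a vented flask in the hood. After two hours, cool, dialyse cold and refrigerate. Release a batch only if it is below 200 nm hot and swells on cooling with scattering well above background. For the three qualifying batches, repeat that ramp at four weeks to catch hydrolysis.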